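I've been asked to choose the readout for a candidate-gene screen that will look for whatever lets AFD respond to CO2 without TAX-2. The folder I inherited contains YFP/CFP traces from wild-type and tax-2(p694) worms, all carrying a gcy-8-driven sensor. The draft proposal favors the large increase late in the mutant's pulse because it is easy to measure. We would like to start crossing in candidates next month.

These traces come from three successive events in a normal AFD: a dip at CO2 onset, a late rise, and a spike at removal. Our screen needs a phase that survives without TAX-2, but p694 is a promoter deletion and cannot establish that. The rise it enhances is absent in the null ot25. We could spend months seeking an independent pathway for something that needs TAX-2.

First, I'll cross our existing sensor into ot25 and sequence both alleles. Since gcy-8 depends on tax-2, I must keep and genotype faint progeny, or I may throw away the homozygotes. I'll check the promoter of any rescue construct for the same reason.

Next, I'll measure resting brightness, expose the null for longer, and give each mutant wild-type controls at its own settings. I want 10–20 animals per genotype over several days, with three-minute pulses of 3% CO2 in 21% O2 and mock switches.

Then I'll calculate (Rf − R0)/R0 three times, adjusting these windows to our wild-type traces:

- For the dip, R0 is 30–10 seconds before onset and Rf is 10–30 seconds after it.
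- For the rise, R0 is the last 30 seconds before onset and Rf is the last 30 seconds of CO2.
- For the spike, R0 is 16–8 seconds before removal and Rf is 8–16 seconds after it.

A pulse average could cancel dip against rise, and a maximum would pick out the spike, normally three to four times the rise. Before marking anything absent, I'll check that a wild-type-sized change would show above the null's noise.

Neither allele removes the whole response, so I'll base the screen on what reliably remains in ot25. Why the alleles differ is unresolved. Residual expression, other neurons, background and sensor level are all possible, and AFD-specific rescue would help me test them.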